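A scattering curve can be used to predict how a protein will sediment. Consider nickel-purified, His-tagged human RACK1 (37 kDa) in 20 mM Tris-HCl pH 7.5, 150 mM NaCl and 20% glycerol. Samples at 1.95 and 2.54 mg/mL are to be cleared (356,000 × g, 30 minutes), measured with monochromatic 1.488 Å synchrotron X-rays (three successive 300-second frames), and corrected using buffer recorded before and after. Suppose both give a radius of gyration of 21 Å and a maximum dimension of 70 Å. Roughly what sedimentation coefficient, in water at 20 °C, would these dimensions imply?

Converting scattering dimensions into a sedimentation coefficient works best for compact, folded, monodisperse proteins with ordinary hydration and partial specific volume. RACK1, a seven-bladed β-propeller, fits that description. A radius of gyration of 21 Å is right for a 37 kDa monomer, and the 70 Å maximum dimension allows for a flattened shape and a protruding tag or loop.

The method also assumes that the protein survives the measurement, and fifteen minutes of X-rays could cause radical-driven aggregation. However, 20% glycerol is an effective radical scavenger, and Tris helps too. Shifting the prediction by 10% would take an error of about 2 Å in the radius of gyration. Aggregation would increase the apparent size, yet your value is already about as compact as this protein should be and is the same at both concentrations. Substantial damage is therefore unlikely, and overlaying the first and third frames will check it.

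Glycerol also lowers the contrast and slightly changes the hydration layer's contribution. That might move the radius by roughly an ångström, which is within the precision of this estimate. Its much larger effects on viscosity and buoyancy drop out because you want the value in water.

For a compact particle, the hydrodynamic radius is roughly Rg/0.775, or 27 Å. Using s = M(1 − v̄ρ)/(6πηRN), where R is that radius and N is Avogadro's number, with an assumed partial specific volume of 0.73 mL/g and a viscosity of 1.002 mPa·s, gives about 3.3 × 10⁻¹³ seconds. You should expect roughly 3.3 S in water at 20 °C, with a plausible range of 3.0 to 3.5 S, corresponding to a monomer with a frictional ratio near 1.2.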